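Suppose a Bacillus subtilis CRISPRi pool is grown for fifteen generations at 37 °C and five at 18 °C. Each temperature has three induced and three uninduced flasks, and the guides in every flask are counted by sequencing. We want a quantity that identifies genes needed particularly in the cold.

A guide's share of the reads records how often its strain doubled relative to the whole culture. If the strain doubles n times while the culture doubles m times, its abundance moves from b to x = b × 2^(n − m). Using counts per million, the condition's uninduced mean for b, and a pseudocount, we obtain

n = m + log2((x + 0.5)/b).

Constant relative growth would make warm log2 fold changes triple the cold ones. Escapers, count floors and knockdown lag can break that proportionality, and dividing by m then manufactures temperature effects. Plotting warm against cold reveals whether this has happened.

If most guides at each depletion level behave alike at both temperatures, the shared curve estimates the distortion. That assumption would also erase a true global difference, so hits need individual growth tests. Remove the curve by applying cyclic LOESS to n across all induced samples, giving n*. Inverting our first equation gives b × 2^(n* − m), which we rescale to the original read totals and round.

Finally, test DESeq2's condition-by-exposure interaction, leaving uninduced counts untouched. Exposure is generations of induction if the corrected slope remains three, but an induction indicator if it is near one, since scale has then already been removed.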